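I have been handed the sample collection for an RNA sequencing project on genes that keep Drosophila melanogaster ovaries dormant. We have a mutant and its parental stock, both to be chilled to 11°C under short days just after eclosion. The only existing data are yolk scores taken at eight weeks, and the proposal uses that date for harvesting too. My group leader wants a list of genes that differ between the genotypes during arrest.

I should map yolk over time in both stocks before choosing a harvest date. Deep arrest is temporary here. Around half of females make yolk in the first fortnight, the fewest have it near week 3, and around half have it again by weeks 6 to 9 while still cold. At week 8, I could be comparing restarted parental ovaries with arrested mutant ones, and my gene list would largely reflect which egg stages were present.

I will dissect at weeks 0, 1, 2, 3, 4, 6 and 9, taking four separate vials of ten per stock. Any chamber at stage 8 or beyond makes a female positive. I will note the top stage and degeneration too, since dying chambers will affect the RNA. Each proportion gets a standard error of sqrt(p(1−p)/n).

Then I will harvest at an age when both stocks are near their minima, adding a late harvest to examine maintenance. Week 3 is only pencilled in, because the evidence for that timing is limited and our background may never lose all its yolk.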